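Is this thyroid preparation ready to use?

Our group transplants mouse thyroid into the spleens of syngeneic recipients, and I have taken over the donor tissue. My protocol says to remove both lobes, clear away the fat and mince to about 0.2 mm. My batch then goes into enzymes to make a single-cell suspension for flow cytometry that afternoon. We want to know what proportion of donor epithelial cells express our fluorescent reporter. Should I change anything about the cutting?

Mince as written. Fine cutting is a concern when thyroid fragments must survive in the spleen, where tiny pieces tend to disappear, probably because their follicles and capillaries are damaged. That job calls for about 0.7 mm pieces through a 20G needle, although experience varies between labs and needs a local check.

Your batch is being dissociated for cytometry, so nothing has to engraft and the follicles are meant to come apart. Small pieces help the enzymes work evenly. Digest, filter, add a viability dye and measure the reporter in live epithelial cells.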